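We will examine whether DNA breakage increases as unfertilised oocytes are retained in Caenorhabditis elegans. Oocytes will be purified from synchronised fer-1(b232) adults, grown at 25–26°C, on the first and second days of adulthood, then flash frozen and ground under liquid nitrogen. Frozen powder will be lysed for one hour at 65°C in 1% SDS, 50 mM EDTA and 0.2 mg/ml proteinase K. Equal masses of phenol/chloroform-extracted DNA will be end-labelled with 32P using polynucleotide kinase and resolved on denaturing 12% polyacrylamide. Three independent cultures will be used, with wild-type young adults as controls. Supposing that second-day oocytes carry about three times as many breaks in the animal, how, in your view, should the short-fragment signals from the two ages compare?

Your kinase will label accessible 5′ ends whenever they arose, so the first consideration is cutting during oocyte purification. To hide a threefold difference, handling would have to add breaks in numbers well above the first-day level, or preferentially damage the younger oocytes. Nothing here suggests that for intact cells purified promptly and in the same way. Freezing stops nuclease activity, and hot SDS, EDTA and proteinase K rapidly disable the enzymes, provided the powder does not thaw first. Grinding mainly produces pieces many kilobases long, far above the resolving range of your gel. The wild-type adults check grinding and extraction, though not purification, which you could check by holding an oocyte aliquot for twice the usual time before freezing.

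The other consideration is how breaks translate into signal. End-labelling counts molecules, and loading equal DNA masses compensates for any extra genome copies in older, endoreduplicating oocytes, taking your threefold figure as breaks per unit of DNA. However, a fragment only runs in the resolving part of a 12% gel if two breaks lie within roughly a couple of hundred bases on the same strand. If ageing triples the amount of locally, heavily cut chromatin, short fragments will rise about threefold. If sparse, independent breaks become three times as dense everywhere, close pairs could rise by up to about ninefold. This affects the size of the increase but preserves its direction.

I would expect a clearly stronger short-fragment signal from second-day oocytes, roughly threefold or more, possibly shifted towards smaller sizes, with little signal from wild-type young adults. That would support increasing breakage during retention, although you should report the ratio as short-fragment abundance, since it is not a calibrated count of breaks.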